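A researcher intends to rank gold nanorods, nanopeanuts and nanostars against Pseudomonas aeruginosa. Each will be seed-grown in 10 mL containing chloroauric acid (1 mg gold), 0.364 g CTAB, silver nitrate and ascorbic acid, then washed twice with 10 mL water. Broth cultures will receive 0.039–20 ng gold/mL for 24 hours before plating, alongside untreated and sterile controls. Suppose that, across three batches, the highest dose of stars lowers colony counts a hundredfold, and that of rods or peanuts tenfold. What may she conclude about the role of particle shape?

Seeded growth uses ascorbic acid to reduce gold onto small seeds, while CTAB and silver steer the shape. Washing removes most dissolved reagents and leaves particles with a positively charged CTAB coat. Plating then counts viable bacteria without optical interference from the gold.

CTAB is itself antibacterial, so could carryover explain the ranking? Each synthesis contains 364 mg per milligram of gold, so even unwashed material would deliver only about 7 µg/mL at the top dose. If each wash leaves roughly 0.5 mL of 10 mL and most gold is recovered, that falls to about 0.02 µg/mL, with the bound coat adding a similar amount at most. Inhibiting P. aeruginosa in broth generally takes tens of micrograms per millilitre or more, roughly a thousand times higher. Silver, normally used at a fraction of the gold, would contribute a few nanograms per millilitre at most, also well below inhibitory levels in broth. Leftover reagents are therefore too dilute to explain the result.

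She may conclude that shape influences the activity of these CTAB-coated particles, provided the gap exceeds the variation among her three batches. At 20 ng gold/mL, stars give a two-log (99%) reduction relative to untreated cultures, while rods and peanuts each give one log (90%) and cannot be ranked against each other. The comparison is at equal gold mass, so the stars' advantage includes any difference in surface area that comes with their form.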